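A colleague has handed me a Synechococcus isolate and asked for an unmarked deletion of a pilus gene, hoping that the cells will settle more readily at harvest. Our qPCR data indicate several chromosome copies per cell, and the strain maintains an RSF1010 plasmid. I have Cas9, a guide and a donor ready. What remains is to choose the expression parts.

Multiple chromosomes mean I need ample induced Cas9 as well as low leak, so the weakest construct is a poor default. I'll start from what suits Synechocystis: Ptrc, its 5′ UTR, the constant region and theophylline riboswitch B. There, PconII edits poorly and riboswitch C is weak but leaky. That ranking may not transfer, so I'll compare designs here, checking uninduced transformant numbers and multiplying induced survival by the fraction edited. For curing, I'll try nickel-inducible PnrsB driving LVA-tagged MazF, first checking whether this host supplies the necessary nickel regulators.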